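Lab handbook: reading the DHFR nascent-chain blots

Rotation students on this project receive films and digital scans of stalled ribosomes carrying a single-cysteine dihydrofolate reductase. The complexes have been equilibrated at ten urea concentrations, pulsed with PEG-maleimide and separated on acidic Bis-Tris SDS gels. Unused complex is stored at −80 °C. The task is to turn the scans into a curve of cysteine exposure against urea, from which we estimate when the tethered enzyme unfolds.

1. Repeat the titration without PEG-maleimide to map the peptidyl-tRNA. Do not rely on the zero-urea lane, because intermediate urea concentrations can leave this species running lower, even after SDS is added. Only one protein system underlies this observation, so see how DHFR behaves.
2. Treat part of each incubated sample with RNase A and load it alongside. Removing the tRNA should bring every lane to the same free-chain height. That outcome ties the dip to the tRNA, so do not record it as enzyme unfolding or breakdown.
3. If the digests remain uneven, check for partial digestion, proteolysis and gel distortion, since the tRNA explanation is then unconfirmed.
4. Draw boxes individually around resolved bands. A straight row would undercount any that have dropped.
5. Plot labelled/(labelled + unlabelled) from scans in the linear range. Cysteine exposure is reported by these intensities, whereas the depth of the dip is no measure of folding.
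6. Estimate the midpoint from points below about 3 M urea, holding m at isolated DHFR's value. Above that, ribosomes may have dissociated even though the band remains.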